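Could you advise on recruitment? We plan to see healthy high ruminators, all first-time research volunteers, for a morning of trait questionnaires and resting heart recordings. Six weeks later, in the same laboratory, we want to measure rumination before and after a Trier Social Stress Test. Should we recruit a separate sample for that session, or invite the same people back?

A return visit raises the question of carryover, because people often react less to a challenge they have already faced. With two Trier tests at your interval, the share of high ruminators rising reliably above an early resting baseline can shrink from around 40% to 2%, even as pulse and negative mood keep responding. Lost novelty may be the reason, though that is unproven.

For a response to wear off in that way, however, there must be an earlier encounter with the stressor. Your first morning consists of filling in forms and sitting still. Nobody gives a speech or faces a panel, so the second appointment is everyone's first stress test. Invite the same people back, make use of the trait scores you will already have, and analyse the session as an ordinary first exposure.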